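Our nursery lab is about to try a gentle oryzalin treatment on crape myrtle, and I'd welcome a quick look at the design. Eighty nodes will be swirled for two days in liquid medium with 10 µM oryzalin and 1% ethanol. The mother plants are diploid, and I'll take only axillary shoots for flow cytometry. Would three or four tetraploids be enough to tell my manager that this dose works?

No, because swirling nodes in medium with solvent might give you that many by itself, even from diploid axillary buds. Such doubling is sparsely documented, so measure it in your own plants. Run another eighty nodes alongside, leaving out only the oryzalin, and record their ploidy as well as their survival. Test one shoot per survivor in both groups. Calculate treated minus control tetraploid yield with a confidence interval, and check it with Fisher's exact test. Unless the treated group is clearly higher, tell your manager that the dose's effect remains unproven.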